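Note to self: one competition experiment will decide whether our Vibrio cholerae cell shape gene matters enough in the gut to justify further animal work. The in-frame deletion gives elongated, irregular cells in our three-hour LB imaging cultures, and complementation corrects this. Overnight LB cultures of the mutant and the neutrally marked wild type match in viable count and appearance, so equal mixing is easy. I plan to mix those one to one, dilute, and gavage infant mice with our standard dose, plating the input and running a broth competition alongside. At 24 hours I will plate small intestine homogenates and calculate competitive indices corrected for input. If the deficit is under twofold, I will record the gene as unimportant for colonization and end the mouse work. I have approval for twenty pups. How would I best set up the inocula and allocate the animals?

A competitive index near one would end this project, so it has to come from a fair test of the shape defect. Plating the input corrects unequal mixing, the broth competition reveals a general growth disadvantage, and the marker is neutral. The in-frame deletion and complementation tie the shape to this gene. None of those needs more animals.

But what shape are the cells that the pups actually swallow? I see the defect at three hours, during active growth, whereas the overnight mutant looks like wild type. The cultures that are easiest to mix would deliver normally shaped cells, and diluting them just before gavage will not change that.

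The colonies I count at 24 hours descend from cells that survived the stomach, met bile, crossed mucus and then multiplied. Shape could matter most in those early steps, and an overnight mutant might get through them before becoming abnormal. It may well elongate once it grows in the intestine, so I could still detect a later cost. However, a substantial defect in arrival could appear as a deficit under twofold, and I would dismiss the gene without having challenged misshapen cells at that step.

Using only three-hour cultures would test those cells, but would lose the comparison that shows whether their starting state matters. Each pup carries its own wild-type control, so ten per condition should reveal a large deficit, although one close to twofold may remain uncertain. I cannot predict whether the conditions will differ, but finding out takes no extra mice.

I will randomize pups within litters, ten to an overnight mixture and ten to a three-hour mixture, with both strains at the same stage and each mixture given its own input plating and broth competition. Because elongation changes the relation between turbidity and colony number, I will match doses using viable counts calibrated beforehand. I will also image the cultures at gavage to confirm the shapes. The mouse work ends only if both confidence intervals exclude a twofold deficit.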